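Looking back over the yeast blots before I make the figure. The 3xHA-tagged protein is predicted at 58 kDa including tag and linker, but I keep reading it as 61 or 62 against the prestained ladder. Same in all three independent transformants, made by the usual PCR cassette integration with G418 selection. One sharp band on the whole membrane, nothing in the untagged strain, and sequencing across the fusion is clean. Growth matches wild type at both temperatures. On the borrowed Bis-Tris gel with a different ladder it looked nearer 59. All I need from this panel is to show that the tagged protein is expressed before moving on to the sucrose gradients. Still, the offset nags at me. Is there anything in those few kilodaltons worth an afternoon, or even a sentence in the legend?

No, there's nothing here worth an afternoon. Three or four kilodaltons is within ordinary SDS-PAGE sizing error: prestained markers are approximate, and the acidic, proline-rich 3xHA tag often slows migration a little. Most of my offset disappeared just by changing the gel and ladder.

Three independent transformants, clean sequence and one sharp band absent from the untagged strain are ample evidence of expression. I'll show the untagged lane, mark the ladder positions as they ran, and put "predicted mass 58 kDa, including tag and linker" in the legend without further explanation.

On to the sucrose gradients, keeping the same gel system and saving some input lysate to run beside the fractions.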